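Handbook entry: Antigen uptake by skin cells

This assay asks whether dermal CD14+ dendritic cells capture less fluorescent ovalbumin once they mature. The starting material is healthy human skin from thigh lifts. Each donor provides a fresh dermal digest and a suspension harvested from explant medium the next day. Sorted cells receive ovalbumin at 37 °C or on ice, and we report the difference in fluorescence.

Most people would first sort all non-autofluorescent CD14+ cells. That puts CD1c− macrophages into the fresh sample, although they seldom leave explants. Their uptake would be credited to immature dendritic cells, and their absence would be read as maturation.

1. Digest with a tested type IV collagenase, because damaged markers make sorting unreliable.
2. Select live CD45+HLA-DR+CD3−CD19− singlets, then drop autofluorescent and XCR1+ events to remove resident macrophages and cDC1.
3. **Sort CD14+CD1c+ cells from both suspensions.** This step matters most, because it matches the migrating subset with its own counterpart in the tissue.
4. Draw each CD1c boundary from that preparation's fluorescence-minus-one control. Accept dim cells, as staining weakens slightly overnight.
5. Assay fresh CD14+CD1c− cells in separate wells to see what macrophages would have contributed.
6. Measure CD80 and CD86 without gating on them, so that you confirm maturation without selecting for it.
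7. Validate the split locally, since it has not held uniformly across laboratories. Look for CD1c− cells remaining in spent explants, and confirm that sorted ones stay negative after 24 hours in culture.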